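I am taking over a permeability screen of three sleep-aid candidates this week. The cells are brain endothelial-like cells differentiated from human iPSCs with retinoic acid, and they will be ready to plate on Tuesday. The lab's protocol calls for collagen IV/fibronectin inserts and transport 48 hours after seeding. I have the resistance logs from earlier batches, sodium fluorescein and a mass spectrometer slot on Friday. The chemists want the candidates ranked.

Is Thursday late enough for the barrier to form? It would be too early for brain endothelial-like cells made from mouse embryonic stem cells through mesoderm. Those need about a week of daily feeding, and testing them at two days lets leakage blur the differences between compounds. Mine are human iPSC-derived, though, and such models commonly peak about two days after seeding. The mouse schedule does not apply, and waiting a week could take me past the best window. I will follow our protocol as written.

1. I will coat the inserts with collagen IV/fibronectin at our usual concentrations, including cell-free blanks.
2. On Tuesday, I will seed at the protocol's density, and I will make its usual medium change afterwards.
3. On Wednesday and Thursday, I will measure resistance under consistent temperature conditions, subtract the blank and multiply by membrane area. I will judge the inserts against our established acceptance limit and the earlier logs.
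4. At 48 hours, I will add each candidate to the upper chamber of replicate passing inserts and of blanks. Fluorescein will serve as the leak marker.
5. I will sample the lower chamber at several times while accumulation remains linear, accounting for the volume I remove. I will also keep donor samples to check recovery.
6. After Friday's analysis, I will calculate Papp = (dQ/dt)/(A × C₀), where dQ/dt is the accumulation rate, A is the area and C₀ is the starting donor concentration. Then I will correct for the filter using 1/Pe = 1/Papp − 1/Pblank.

Provided resistance and fluorescein fall within our normal ranges, I will rank the candidates by Pe and report the spread between replicates. The chemists should treat that as an in vitro ranking that still needs confirmation in vivo. Nothing here calls for changing the dates, so I am keeping the Friday slot.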